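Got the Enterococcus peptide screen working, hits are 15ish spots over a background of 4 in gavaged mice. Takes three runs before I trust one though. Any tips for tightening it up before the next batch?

I'd put more responding cells in each well, since at 15 spots counting noise alone is about four either way. Your hits are plausible for a gavage response, just close to the limit. Assuming this is ELISpot, I'd make these changes in order:

1. Plate 400,000 to 500,000 cells per well in triplicate, with at least six DMSO-matched negative wells. If you're already there, try 200,000 enriched CD4 cells with 100,000 to 200,000 T-depleted naive splenocytes.
2. Pilot mesenteric nodes against spleen, reading both IL-17A and IFN-γ, because you may be sampling the weaker tissue or cytokine.
3. Plate feces on selective agar to check that your strain took. Poorly colonized mice dilute a pool.
4. Fix the hit rule and reader settings beforehand. Three times background and at least ten extra spots is a reasonable start.
5. Retest only the hits, at 0.1, 1 and 10 µg/mL, in four or five individual mice alongside ungavaged controls. Include heat-killed Enterococcus to show which mice were primed.

That lets one screen and one independent confirmation replace three runs. If counts stay low, expand cells with peptide for seven days, adding 10 to 20 U/mL IL-2 from day three, then rest overnight and restimulate. You lose the true frequency, but usually get a much clearer yes or no.

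For candidates that stay borderline, you could expand the rare cells by immunizing with the peptides in adjuvant, then recall separately with peptide and killed Enterococcus. Responses to both, above adjuvant-only mice, support natural processing, though you'd still need gavaged mice to show that colonization primes those cells.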